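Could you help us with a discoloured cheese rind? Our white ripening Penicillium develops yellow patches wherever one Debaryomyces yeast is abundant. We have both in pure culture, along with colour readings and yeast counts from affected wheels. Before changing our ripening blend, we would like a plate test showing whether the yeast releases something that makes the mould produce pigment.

Most people would first spot both on nutrient agar. However, even minimal medium supports dense mould that can hide the response, possibly because each cell receives too little inducer. Keep the mould sparse instead.

Pour agar without added carbon or nitrogen, using 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Cut two 15 mm wells, varying their separation between plates. Fill one with glucose-nitrate minimal agar for the mould and the other with your usual yeast agar. Inoculate each plug and incubate at a temperature that suits both.

As thin mycelium spreads out, look for colour on the side facing the yeast before they meet. If it is faint, reduce mould density further. Confirm with sterile-filtered yeast supernatant, expecting weaker colour, and check the pigment by LC-MS.

This design rests on one bacterium-fungus pairing, so it may not transfer. Include mould-only plates to check that yours spreads from its plug and stays white when starved. A positive plate will not prove that the same happens on cheese.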